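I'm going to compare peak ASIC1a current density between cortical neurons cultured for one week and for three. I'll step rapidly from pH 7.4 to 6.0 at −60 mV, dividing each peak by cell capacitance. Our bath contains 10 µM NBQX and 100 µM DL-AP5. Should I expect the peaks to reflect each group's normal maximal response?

Yours will be bigger cells at three weeks, but dividing by capacitance covers that. The other thing to ask is whether a drug included to silence one pathway also acts on the one being measured, since its effect would be mistaken for a property of the cells. L-AP5, present in the racemate, does potentiate ASIC1a near pH 7.0, which is why recordings in mild acid need pure D-AP5.

That boost depends on the acid stimulus being submaximal. Below about pH 6.5 the peak is saturated, and at your pH of 6.0 its potentiation vanishes. So yes, expect peaks that the racemate hasn't inflated. Keep your bath as it is, and compare the peak densities directly.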